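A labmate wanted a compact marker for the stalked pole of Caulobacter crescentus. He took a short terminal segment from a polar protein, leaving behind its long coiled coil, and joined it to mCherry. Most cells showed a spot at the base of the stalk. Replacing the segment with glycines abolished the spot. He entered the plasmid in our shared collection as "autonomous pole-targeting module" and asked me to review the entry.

"Autonomous" is premature. Weak association between mCherry molecules might be doing the coiled coil's job, and the glycine control would be diffuse regardless. Evidence for this is thin and comes from E. coli, so he should check directly.

He should compare the segment on monomeric superfolder GFP (V206K) with matched dimerizing versions (V206A and N149Y), at similar protein levels and alongside each free tag. Spots with the monomeric fusion would support his label. If only the dimerizing fusions form spots and the free tags stay diffuse, the entry should read "targets the pole when dimerized."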